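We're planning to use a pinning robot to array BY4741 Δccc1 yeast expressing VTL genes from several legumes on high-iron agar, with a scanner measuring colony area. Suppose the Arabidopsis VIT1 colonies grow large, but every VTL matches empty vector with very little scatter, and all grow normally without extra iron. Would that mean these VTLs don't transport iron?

No, that would be inconclusive. Medicago VTL4 and VTL8 also fail to rescue BY4741 Δccc1, yet they partially rescue the mutant in DY150, a W303 derivative. Precise colony measurements cannot reveal a rescue that the host doesn't show, and large VIT1 colonies don't establish that you could detect a VTL.

Rebuild the array in DY150 Δccc1, adding VTL4 or VTL8 if available. Pin both backgrounds side by side on FeSO4 from zero through 5 mM and higher, and score each candidate against empty vector in its own background.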